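In fat cells given a browning drug, the metabolite that reproduces the drug's effect can actually dwindle. It is possibly being exported, and then diluted almost out of sight in the medium. Search only for increases and you pass it over. A compartment can be well supplied and still run low.

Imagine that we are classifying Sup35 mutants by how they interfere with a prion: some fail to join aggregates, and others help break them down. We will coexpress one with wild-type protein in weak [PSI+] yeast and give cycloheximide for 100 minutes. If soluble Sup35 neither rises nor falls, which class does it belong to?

You are again watching a single compartment, where anything removed as fast as it arrives leaves no trace. For the cell interior, read soluble Sup35, and for export, read capture by aggregates. Say "nothing came out, so it must fail to join", and you may misfile a disassembly mutant.

Stopping ribosomes doesn't stop capture. With wild type alone, soluble protein drops in a weak variant, so a level signal may be all that extra release produces. Compare after/before ratios with wild type's, never simply with 1, using at least five cultures. Then inhibit Hsp104 with 3 mM guanidine hydrochloride during the chase. Protein that cannot join should stay soluble. Assign the mutant to disassembly only if it beats wild type and guanidine makes its soluble pool fall.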